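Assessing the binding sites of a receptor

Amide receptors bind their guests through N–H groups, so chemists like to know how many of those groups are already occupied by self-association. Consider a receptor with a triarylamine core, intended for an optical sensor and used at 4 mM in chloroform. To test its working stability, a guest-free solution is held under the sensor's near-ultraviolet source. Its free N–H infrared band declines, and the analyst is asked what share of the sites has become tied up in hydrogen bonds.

The decline can set only a maximum on that share. Illuminated triarylamines in chlorinated solvents form radical cations, which apparently gather neutral molecules into mixed-valence aggregates. Both lose free N–H absorbance. Because a radical content of a few percent can affect several times as many molecules, the error may be large even when oxidation seems trivial, and deducting the radical fraction does not remove it. Nor is the measurement safe when EPR shows localised radicals.

Begin with a spectrum taken immediately before illumination. Reserve a dark portion of identical age and thermal history, since millimolar solutions can associate on standing.

Convert each spectrum to an apparent bonded fraction, α = 1 − A/(cℓε). In this expression A is the integrated free band near 3433 cm⁻¹, c is total receptor concentration, ℓ is path length, and ε is the integrated absorptivity per mole of fully dissociated neutral receptor.

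Next, examine a series of exposure times. Conventional hydrogen-bonded stacks appear near 3290 and 1655 cm⁻¹. Oxidised and mixed-valence species appear as a very broad band near 3200 cm⁻¹ and a sharp one near 1566 cm⁻¹. Both routes weaken free N–H and free C=O, so movement to lower wavenumber is not itself evidence of assembly.

Then normalise the time courses at 1566 cm⁻¹ and 820 nm, together with radical content measured by EPR against TEMPO. Free N–H loss that follows these curves may be due to oxidation.

State the dark value as an estimate, the illuminated value and the increase as maxima, and the radical percentage alongside. Conclude that light causes hydrogen-bonded assembly only when both stack bands exceed the dark portion and a structural technique agrees. Work quickly, because radicals decay.

The assignments rest mainly on kinetics in a narrow family of compounds, and some true additional bonding is not excluded. Use the exposure series to confirm the positions and the size of the effect for each new receptor.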